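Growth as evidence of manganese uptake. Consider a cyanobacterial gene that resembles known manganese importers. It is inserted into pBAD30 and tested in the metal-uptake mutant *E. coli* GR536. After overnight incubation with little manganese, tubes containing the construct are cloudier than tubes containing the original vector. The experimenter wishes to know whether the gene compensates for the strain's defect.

Cloning alone can produce this appearance. GR536 contains prophage ϕ80, and unmodified pBAD30 promotes lysis that diminishes when the cloning site is disrupted or the host's resistance cassettes are removed. The control therefore needs its own test against plasmid-free and inactive-insert cultures. Follow early OD600 every six minutes on a linear scale, watch for dips below about 0.25, and assay supernatants for plaques. If only the original vector impairs growth, replace it with an inactive-insert control that passes these checks. True complementation gives an advantage over that control specifically when manganese is limiting.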